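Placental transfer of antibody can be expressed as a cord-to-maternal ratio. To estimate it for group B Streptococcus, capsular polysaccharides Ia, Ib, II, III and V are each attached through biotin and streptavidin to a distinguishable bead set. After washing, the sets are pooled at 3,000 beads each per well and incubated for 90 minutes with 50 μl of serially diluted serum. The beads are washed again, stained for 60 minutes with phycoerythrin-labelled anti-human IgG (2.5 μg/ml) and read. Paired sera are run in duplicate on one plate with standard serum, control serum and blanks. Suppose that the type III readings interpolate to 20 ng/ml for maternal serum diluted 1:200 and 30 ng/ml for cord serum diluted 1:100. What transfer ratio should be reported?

The two sera were read at different dilutions, so each reading must be converted back to its undiluted concentration before they are compared.

Both readings also come from wells containing five bead sets, which raises the question of whether the other four could alter the type III signal. They would have to exchange antigen with the type III beads or remove a substantial share of the antibody that binds them. Biotin dissociates from streptavidin far too slowly for appreciable exchange in a few hours, and free polysaccharide was washed away before pooling. Anticapsular antibodies are largely serotype-specific, so the other sets mostly draw on different antibodies. In addition, cord IgG is derived from the mother and is being measured at a similar in-well concentration, so any slight competition would affect both readings in nearly the same proportion and cancel in the ratio. Pooling the beads does not change the calculation.

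The maternal concentration is 20 ng/ml × 200 = 4,000 ng/ml, or 4.0 μg/ml.

The cord concentration is 30 ng/ml × 100 = 3,000 ng/ml, or 3.0 μg/ml.

The type III cord-to-maternal transfer ratio to report is 3.0 ÷ 4.0 = **0.75**, meaning that the concentration of type III-specific IgG in cord serum is 75% of that in the mother's serum.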